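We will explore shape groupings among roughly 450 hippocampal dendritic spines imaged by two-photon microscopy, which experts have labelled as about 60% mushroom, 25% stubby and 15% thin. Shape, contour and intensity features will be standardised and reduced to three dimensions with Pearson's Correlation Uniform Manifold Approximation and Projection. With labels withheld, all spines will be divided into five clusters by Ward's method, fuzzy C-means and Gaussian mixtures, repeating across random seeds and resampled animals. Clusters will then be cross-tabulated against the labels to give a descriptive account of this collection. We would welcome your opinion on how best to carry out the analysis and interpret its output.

These algorithms group spines by proximity in feature space, so abundance can influence where boundaries fall. With roughly 270 mushroom, 110 stubby and 70 thin spines, mushrooms may occupy several clusters. Those divisions would still follow measured features, and even the rarest type is well represented. Since the aim is to describe this collection, its natural proportions should be kept.

Proceed as planned. Report each cluster's composition against the 60:25:15 baseline, show representative spines, and quantify agreement across methods, seeds and resampled animals with the adjusted Rand index. Treat recurring clusters as useful shape groupings and mixed memberships as possible intermediate forms, remembering that five was a chosen number.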